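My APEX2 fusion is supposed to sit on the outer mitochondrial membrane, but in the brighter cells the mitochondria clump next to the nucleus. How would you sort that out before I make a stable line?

This is most likely an overexpression artifact, since it tracks with brightness. Crowding the outer membrane with a fusion can stick neighboring mitochondria together, and the dim cells are probably fine.

Repeat the transfection with a third and a tenth as much plasmid, topped up with empty vector, and fix at 24 hours. Stain for the tag and TOM20, with untransfected cells alongside. In parallel, label with 500 µM biotin-phenol for 30 minutes and 1 mM H2O2 for one minute. You want a level that gives normal networks and clear labeling over a no-peroxide control. Diffuse streptavidin staining is expected because labeled cytosolic proteins move, so judge targeting by the tag.

If dim cells also clump, check for a fluorescent protein that dimerizes, such as ordinary EGFP, and replace it with mEGFP or V5. Next I'd suspect the anchor, particularly if it's a full-length protein with its own effects on mitochondria. The short C-terminal MAVS anchor is well established for APEX2.

For the line, use lentivirus at an MOI below 0.3 with a modest promoter such as PGK or UbC, and sort for dim cells if you can. Go doxycycline-inducible if the usable window is narrow. Recheck morphology and labeling after a few passages, and match your cytosolic control's labeling strength to the final line.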